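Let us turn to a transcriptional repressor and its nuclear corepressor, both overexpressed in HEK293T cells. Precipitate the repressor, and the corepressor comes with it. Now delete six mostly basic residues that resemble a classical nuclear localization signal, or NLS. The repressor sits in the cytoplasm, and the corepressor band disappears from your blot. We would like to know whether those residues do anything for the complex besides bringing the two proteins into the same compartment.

The standard move is to fuse a viral NLS to the mutant and declare the motif import-only if the band returns. But you have removed one basic patch and supplied another, which might serve in binding too. Proteins flex, so distance is no protection. This mimicry is only a proposal, and nobody knows how often rescue misleads.

So work inside the native motif, with nothing added. Find its four-residue core. Importin depends on positions one, two and four, which leaves position three for you to change. Make an alanine mutant and a gentler one, borrowing the residue from a poorly binding nuclear paralog if there is one. Image both, then precipitate them alongside wild type and the deletion.

If a mutant stays nuclear and loses the corepressor, the motif matters beyond import, whatever the rescue said, although you have not proved direct contact. Gaining association by converting the paralog's NLS into your motif would add support. If both mutants still associate, the question stays open, because the basic residues may do both jobs.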